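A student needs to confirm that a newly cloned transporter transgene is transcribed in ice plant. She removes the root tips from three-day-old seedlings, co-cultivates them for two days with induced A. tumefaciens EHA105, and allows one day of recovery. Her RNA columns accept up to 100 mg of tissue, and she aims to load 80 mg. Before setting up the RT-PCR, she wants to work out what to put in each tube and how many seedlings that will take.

The usual choice is tissue beside the wound, which wrongly assumes that expression arises where the cut was made. A seedling contributes signal only if it is transformed and expresses in the sampled organ. For n seedlings, therefore:

Expected contributors = n × p × q.

Here p is the fraction transformed, and q is the fraction of those expressing in that organ. Removing the root tip raises p. However, with EHA105 in young ice plants, q is effectively zero for roots by GUS staining, low for hypocotyls and about nine tenths for cotyledons. Pooling more roots cannot be relied on to compensate, and whole seedlings add mostly unproductive mass.

She should therefore blot and freeze cotyledons alone, with n = target mass / mass per cotyledon pair. If spare pairs weigh 2 mg, n = 80 / 2 = 40. With both p and q high, roughly three quarters, or 30 seedlings, should contribute. The fraction of expressing cells may be far smaller.

These planning values have limited support. She can obtain her own by staining whole seedlings infected alongside with intron-containing GUS.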